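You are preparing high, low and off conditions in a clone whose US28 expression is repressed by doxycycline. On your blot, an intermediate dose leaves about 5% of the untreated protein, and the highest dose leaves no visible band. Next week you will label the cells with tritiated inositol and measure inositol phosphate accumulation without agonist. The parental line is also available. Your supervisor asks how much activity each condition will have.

**1. What should you predict for the intermediate dose?**

Predict roughly a third to two fifths of the untreated activity. Scaling directly from the band would give 5%, which is several times too low. US28 behaves as though most copies are spare at full expression, probably because a few nearly saturate G protein, phospholipase C or labeled substrate.

Use S = R(1 + K)/(R + K), where S and R are the remaining fractions of signal and protein, and K is the relative expression giving half the plateau. With K = 0.1, a tenfold reduction leaves about half the signal, and R = 0.05 gives S near 0.37.

**2. How do you get a reliable figure for your clone?**

Calibrate it, because the starting K has limited support and the mechanism is unproven. Grow cells with zero and 1–1000 pg/ml doxycycline, adding doses where protein drops steeply, possibly between 10 and 100 pg/ml. Measure protein and signaling in parallel. Use several exposures and serial lysate dilutions to determine R and the blot's detection limit.

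Divide each inositol phosphate count by total incorporated label, then calculate S = (treated − parental)/(untreated − parental). Plot S against R, fit K, and interpolate. Inspect the lowest points, where the equation may underestimate activity. Also run a lithium chloride time course to see whether substrate depletion is flattening the highest readings.

**3. Can the highest dose serve as the off condition?**

You cannot assume so. Receptor below the detection limit can still signal substantially, and even a hundredfold reduction may leave up to about a fifth of the activity. Using these cells as background would subtract real signal. Check that the residual activity disappears with a null or coupling-defective receptor control, and use receptor-free or knockout cells when you need zero.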